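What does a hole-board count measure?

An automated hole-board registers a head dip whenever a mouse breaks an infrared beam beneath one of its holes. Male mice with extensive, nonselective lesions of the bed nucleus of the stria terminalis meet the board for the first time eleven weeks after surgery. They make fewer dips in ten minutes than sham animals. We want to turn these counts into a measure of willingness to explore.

A count depends on both the inclination to dip and the time available for dipping. Dividing by session length assumes that the mouse could explore throughout.

Here that assumption may fail. The lesioned region is mostly GABAergic and inhibits the posterior basolateral amygdala, which can drive seizures. Losing those inhibitory cells can produce epilepsy in one to two months, and a new environment appears to provoke episodes.

Let T be session length, S the time spent seizing or recovering, and r the dipping rate otherwise. If dipping stops during S, the expected count is N = r(T − S). A mouse that loses half its session thus looks half as curious. Beam counts cannot separate r from S, so S must be measured on the board itself. The procedure follows from this.

1. Look for existing signs. Check for unexplained deaths and grade any footage blind, including transfers, using modified Racine stages: facial movements (1), head nodding (2), unilateral forelimb clonus (3), bilateral clonus with rearing (4), falling (5) and death (6).
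2. Capture what observation misses. In both groups, synchronize video and beam events with 1 kHz EEG from frontal and parietal screws against a cerebellar reference. Span several home-cage days, the transfer and a session on an unfamiliar board.
3. Measure S. Calibrate detection on baseline and sham signals, then examine inactive stretches for spikes and for the large discharges and subsequent flattening of generalized seizures. Time each episode from onset until the EEG recovers.
4. Estimate r as dips outside those episodes divided by T − S. Report it beside N/T and seizure incidence.

A low r could still result from chronic epilepsy, and short surface recordings can miss infrequent or deep seizures. Questions about normal function are better served by acute reversible inhibition or earlier testing, also under EEG.

Support comes from limited work on targeted ablation in males, so S cannot be assumed for these lesions. Until it is measured, report fewer dips after lesioning, with seizures as one possible explanation.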